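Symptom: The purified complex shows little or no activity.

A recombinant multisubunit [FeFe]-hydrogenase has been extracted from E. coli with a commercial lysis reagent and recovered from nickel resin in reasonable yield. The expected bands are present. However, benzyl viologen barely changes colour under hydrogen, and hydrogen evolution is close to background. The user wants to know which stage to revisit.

Revisit lysis before changing constructs or maturation conditions. Detergent-based extraction can cost well over nine-tenths of the activity while leaving the protein purifiable. Sonicate another pellet, kept cold, with 1 mM DTT and, for flavin-containing complexes, 2 mM FMN. Saturate buffers with nitrogen and flush samples with argon, which can control oxygen adequately at the bench. Keep the additives, since they may explain part of the benefit. Not every hydrogenase is affected, so compare the preparations' specific activities. For an unfamiliar enzyme, also test whether fresh dithionite slows activity loss, checking resin tolerance first.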